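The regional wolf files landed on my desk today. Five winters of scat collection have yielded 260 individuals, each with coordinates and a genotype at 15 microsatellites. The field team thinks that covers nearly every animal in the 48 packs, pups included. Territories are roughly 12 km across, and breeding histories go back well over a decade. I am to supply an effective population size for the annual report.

A rushed estimate could come out a third or more too low if I cleared out relatives over 25 km just to be safe. Fewer siblings should mean a higher sibship Ne, but in a near-census, thinning beyond territory scale can lower it. Losing neighbouring breeders or shrinking the sample might explain this, though the evidence is thin and the cause untested.

I'll simulate known kin from our allele frequencies to set a first-degree threshold, probably near 0.45. Then I'll drop one member of each such pair only within 12 km and run COLONY's full-likelihood method. Repeats at 8, 15 and 25 km, alongside random subsamples of matching size, will show how sensitive our data are. Each estimate gets reported with its sample size.

The breeding histories provide my check: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of offspring gaining territories, over completed lives. I'll favour the distance that tracks this value, which should be somewhere near our pack count of 48.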